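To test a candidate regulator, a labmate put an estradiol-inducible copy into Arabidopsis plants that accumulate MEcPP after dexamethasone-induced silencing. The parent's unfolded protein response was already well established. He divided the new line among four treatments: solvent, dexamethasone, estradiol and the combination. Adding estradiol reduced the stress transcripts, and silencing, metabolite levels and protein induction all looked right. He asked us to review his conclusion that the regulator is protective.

Most people would start with those same treatments, but they tie overexpression to estradiol exposure. Estradiol can weaken these markers even without its XVE induction cassette, while silencing and MEcPP hold steady. He should replace the unstressed groups with the parent given dexamethasone plus solvent and the parent given both inducers, then rerun everything together. Subtracting the parent's log2 response to estradiol from the new line's estimates the regulator's effect. Matching drops provide no evidence of protection. The suppression is sparsely documented, so he needs his own measurement of it.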